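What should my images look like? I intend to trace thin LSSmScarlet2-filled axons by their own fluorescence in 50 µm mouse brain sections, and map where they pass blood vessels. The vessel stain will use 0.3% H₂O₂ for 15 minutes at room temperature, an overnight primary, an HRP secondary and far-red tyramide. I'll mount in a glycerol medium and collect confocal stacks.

Best answer: You are putting the thing you want to trace through chemistry chosen for its backdrop. Reagents added to silence background don't confine themselves to it, and a dose counts as mild only with respect to what has been tested against it.

Your peroxide is aimed at tissue peroxidase, but the axonal reporter gets the same exposure. Be prepared for clear vessels with faint or missing axons, which could pass for a sparse projection. The exact loss in fixed sections is uncertain, but that concentration and time can quench LSSmScarlet2 outright, despite being the weak version of the block.

Drop both the peroxide and the HRP, and label the vessels with a far-red conjugated secondary. Then image one field before and after the full stain with the same settings, keeping another section in buffer. Go ahead with the rest once you can still follow the finest branches.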